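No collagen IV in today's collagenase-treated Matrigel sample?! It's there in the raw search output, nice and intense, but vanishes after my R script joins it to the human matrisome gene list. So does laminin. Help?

Matrigel comes from a mouse tumor, so your join is almost certainly comparing mouse symbols (Col4a1, Lama1) with human ones (COL4A1, LAMA1). R matches case exactly, and an inner join silently drops the mismatches. Your sample is fine.

Switch to the mouse matrisome list. For a quick confirmation, apply toupper() to both symbol columns and see whether the proteins return, but use a proper ortholog mapping if you need human names in the final analysis.

If they're still missing, inspect the dropped rows with dplyr::anti_join(). Look for protein groups such as "Col4a1;Col4a2", stray spaces, or accessions being matched against symbols. Using left_join() from your results will keep unmatched proteins visible in future.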